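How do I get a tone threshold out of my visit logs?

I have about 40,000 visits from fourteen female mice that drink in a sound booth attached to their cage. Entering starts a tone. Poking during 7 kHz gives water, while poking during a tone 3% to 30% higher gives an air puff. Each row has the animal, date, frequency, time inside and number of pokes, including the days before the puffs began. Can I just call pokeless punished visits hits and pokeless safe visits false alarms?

Those definitions are right, but probably not every row is a trial. Mice often pop in and straight out, apparently without wanting water. That pushes both rates towards one and makes discrimination look worse. Mathematically, if a fifth of visits are like this, an unbiased mouse's d′ of 1 reads as roughly 0.8.

Use your pre-puff days to plot time inside, split by whether the mouse poked. Look for a narrow early peak with hardly any pokes, and commit to a cutoff covering it. Don't borrow somebody else's value, since booths differ, and don't filter if that peak is missing. Remove all visits under the cutoff, whichever tone played and whatever the mouse did. Longer pokeless visits stay.

Per mouse and frequency step, compute both rates from matching days as (pokeless + 0.5)/(total + 1). Your threshold is where qnorm(hit rate) − qnorm(false-alarm rate) crosses 1.

Publish the unfiltered threshold too, and try nearby cutoffs. If punished visits lose a larger share, you are probably removing some real avoidance. False alarms should fall most, so be suspicious if hits plummet.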